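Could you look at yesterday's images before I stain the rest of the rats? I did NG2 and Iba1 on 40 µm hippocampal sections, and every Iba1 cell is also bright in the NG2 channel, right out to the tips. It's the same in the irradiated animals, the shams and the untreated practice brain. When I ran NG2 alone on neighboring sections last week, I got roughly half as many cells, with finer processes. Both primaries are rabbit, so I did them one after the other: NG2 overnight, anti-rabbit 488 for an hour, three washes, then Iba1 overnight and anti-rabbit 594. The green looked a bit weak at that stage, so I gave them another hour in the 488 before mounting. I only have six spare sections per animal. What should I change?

The second 488 incubation is almost certainly the culprit. It bound the rabbit Iba1 antibody, turning your microglia green, which explains the doubled count in every group. Dropping that step isn't enough, because the first secondary can still capture Iba1 antibody, and the 594 can bind the NG2 primary.

I'd change the following:

1. Switch to goat or guinea pig Iba1, starting around 1:500, and incubate it together with rabbit NG2 for 24 to 48 hours at 4 °C.
2. Block in 5% donkey serum and use cross-adsorbed donkey secondaries at 1:500 for two hours. The longer incubations should help the weak green. Keep Triton around 0.1%, since NG2 is detergent sensitive.
3. Test on the practice brain first, including each primary alone with both secondaries. You should see two largely separate populations, with NG2 counts like last week's.

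If you must keep both rabbit antibodies, use directly conjugated Iba1 last, after blocking the NG2 secondary with normal rabbit serum. Otherwise, stain three spare sections per animal for each marker alone, which is fine for total NG2+ and Iba1+ densities.

Don't count from yesterday's double stains. Some microglia can label for NG2 even while branched, so limited overlap may be real once the controls are clean, particularly in irradiated animals. Count those cells as microglia or macrophages so they don't inflate your oligodendrocyte precursor counts.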